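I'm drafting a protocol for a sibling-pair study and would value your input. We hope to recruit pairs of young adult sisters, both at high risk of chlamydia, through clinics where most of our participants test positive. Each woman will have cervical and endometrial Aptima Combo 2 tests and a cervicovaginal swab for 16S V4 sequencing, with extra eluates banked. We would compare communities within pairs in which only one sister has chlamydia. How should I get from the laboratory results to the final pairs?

Run qPCR on a separate, banked specimen from every test-negative sister whose library contains chlamydial reads, before you fix any pairs. In young, high-risk women, V4 reads can uncover Chlamydia trachomatis DNA despite a negative Aptima result. It is tempting to blame cross-talk, since Aptima is the more sensitive assay, but you could then be comparing two positive sisters as though they differed. Where most participants are infected, plan on relabeling something like one negative woman in ten, though the cases supporting that figure are few.

Work in this order:

1. Enter both clinical results for each woman and set aside equivocal cases.
2. Assign the V4 variants using RDP trainset 18. The reference matters, as vSpeciateDB gives no confident call for C. trachomatis.
3. Mark the test-negative women who have reads from that species, using counts from before any rare-taxon filter.
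4. Extract their banked cervical or endometrial eluates and run three qPCR replicates for chlamydial 16S rDNA. Reads leaking between libraries have no way of making these specimens amplify.
5. If a confirmation is borderline, repeat it on a separate specimen with extraction blanks, ideally using a target outside 16S. Accept a reproducible signal with clean blanks, and read a positive blank as contamination.
6. Relabel confirmed women as positive, meaning that they carry chlamydial DNA, whether or not infection is active. The others stay negative, with the mismatch recorded.
7. Leave all Aptima positives as they are. About two in five infections yield no cervicovaginal reads.
8. Decide endometrial status separately, leaving unresolved women out of upper-tract comparisons alone.

Then rebuild the pair list from the corrected labels. Remove pairs that now have two positive sisters from the within-pair comparison, and add formerly double-negative pairs in which exactly one sister was confirmed.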